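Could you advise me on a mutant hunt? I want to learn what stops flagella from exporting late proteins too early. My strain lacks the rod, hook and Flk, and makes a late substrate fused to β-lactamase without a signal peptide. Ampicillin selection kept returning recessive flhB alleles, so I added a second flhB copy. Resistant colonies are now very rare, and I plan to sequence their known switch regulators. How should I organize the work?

Establish each mutant's export route first. With flhB masked, about half may be secY (prl) mutants, whose Sec channel exports your unchanged reporter. Sequencing flagellar genes would miss them.

1. Keep the extra flhB expressed and plate about a billion cells from each of at least ten independent cultures. Try bile-salt agar with 15 µg/mL ampicillin, calibrated against the parent. Replica-plate, keeping all colony sizes.
2. Delete fliP in every isolate. If resistance survives, check secY and look for deletions joining an upstream signal peptide to the reporter.
3. Sequence fliQ, fliP and fliR in the other original isolates. Partly defective pores probably slow FliK enough to switch FlhB with no structure to measure, although that slowing is inferred.
4. Separately delete fliK and restore flk. Either should stop late export in pore mutants.
5. Measure ampicillin minimum inhibitory concentrations with FlgE-Bla and FliK-Bla in rodless derivatives. Low values support a pore defect, but normal ones do not exclude it.
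6. If a recessive allele keeps recurring, supply its wild-type gene and select again.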